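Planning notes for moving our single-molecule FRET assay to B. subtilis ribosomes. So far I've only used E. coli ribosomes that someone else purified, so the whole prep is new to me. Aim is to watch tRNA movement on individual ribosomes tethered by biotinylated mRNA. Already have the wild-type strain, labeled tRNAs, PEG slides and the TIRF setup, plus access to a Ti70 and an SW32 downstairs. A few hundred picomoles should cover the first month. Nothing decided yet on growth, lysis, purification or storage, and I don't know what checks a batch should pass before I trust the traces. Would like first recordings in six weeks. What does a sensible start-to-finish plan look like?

I'll make salt-washed, tight-coupled 70S from early exponential cells, which limits hibernating 100S dimers. Two liters of LB at 37 °C, harvested at OD600 0.5 and chilled quickly, should be ample.

In weeks one and two, I'll lyse by French press (or lysozyme plus sonication) in cold 20 mM HEPES pH 7.5, 100 mM ammonium chloride, 10 mM magnesium acetate and 6 mM mercaptoethanol, with PMSF and RNase-free DNase. After clearing at 30,000 g for 30 minutes, I'll pellet through 1.1 M sucrose in buffer with 0.5 M ammonium chloride (Ti70, 35,000 rpm, 18 hours). Next come 10 to 40% gradients (SW32, 20,000 rpm, about 16 hours, 100 A260 units each). I'll pellet the 70S peak, resuspend gently and flash freeze small aliquots for storage at −80 °C, counting 24 pmol per unit.

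Week three is for checks: A260/A280 near 1.9, intact 16S and 23S rRNA, one 70S peak after thawing, and at least half binding initiator tRNA, mostly puromycin reactive. The repeat gradient matters even after a clean cut, because B. subtilis monomers carrying hibernation promoting factor (HPF) may pair up later. If dimers or endogenous tRNAs persist, I'll purify subunits and reassociate them. An hpf deletion strain is another fix for dimers.

In week four I'll try recording, with my E. coli ribosomes as a positive control and unbiotinylated mRNA to test sticking. I want single-step bleaching and classical to hybrid fluctuations. That leaves two weeks for a repeat prep. The mRNA needs a strong Shine-Dalgarno sequence for B. subtilis, so I'll check that now.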